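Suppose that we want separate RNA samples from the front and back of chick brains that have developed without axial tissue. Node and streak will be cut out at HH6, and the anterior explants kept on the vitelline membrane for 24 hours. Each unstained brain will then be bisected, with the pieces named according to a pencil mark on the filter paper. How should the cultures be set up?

This design uses location as a substitute for identity, in a tissue that the operation has split. Such a substitution fails if the separated parts move during growth, because an external landmark stays where it was.

An explant left open and loosely confined often does move. Its neural halves fold independently, collide in front and protrude back into the slot, until OTX2-expressing forebrain and midbrain lie behind KROX20-expressing hindbrain. The tube labelled "posterior" may then contain forebrain. Pooling would blur the regional differences, suggesting wrongly that patterning had been lost.

The cultures must therefore be both closed and confined. Extend the cut around the notochord and prechordal plate, which by HH6 lie ahead of the node. Remove the excised tissue, yolk and saline, and draw the two sides into contact with an eyelash knife. With a soldering iron at about 250°C, place small burns all around the explant, as near as pilots show will hold it shut without scorching. Confirm contact, then make the pencil mark. Before collecting RNA, stain a few companion explants, which should have healed midlines and OTX2 at the marked anterior end.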